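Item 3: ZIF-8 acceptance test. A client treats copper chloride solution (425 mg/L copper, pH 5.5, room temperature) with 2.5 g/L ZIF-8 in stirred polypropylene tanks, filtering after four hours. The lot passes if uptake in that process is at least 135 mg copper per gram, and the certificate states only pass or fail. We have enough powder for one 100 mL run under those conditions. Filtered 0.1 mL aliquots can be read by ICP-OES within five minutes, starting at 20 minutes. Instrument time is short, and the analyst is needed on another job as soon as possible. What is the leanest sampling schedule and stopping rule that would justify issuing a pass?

Your run contains 42.5 mg of copper and 0.25 g of powder, so complete removal would give 170 mg/g. Reaching 135 mg/g means leaving no more than 87.5 mg/L in solution. That is easily measured after dilution, and withdrawing 0.1 mL barely affects the balance.

The tempting shortcut is to read at 20 minutes and stop at the first value below that limit. This works only if copper, once removed, stays removed until the client filters. ZIF-8 is not an inert adsorbent under these conditions. It is vulnerable to mildly acidic water, and copper can displace its zinc. You have about 6.7 mM copper against 11 mM framework zinc, enough to transform much of the solid. Copper captured early could return to solution, or pass the filter as fines, as the framework breaks down and releases ligand.

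It may instead remain in insoluble products, especially as the pH rises. However, even two or three agreeing early readings could not distinguish lasting removal from a temporary maximum, and you have no powder for a repeat. A pass-or-fail certificate still makes a claim about the four-hour state.

Precipitated copper does not invalidate the test, since the client's filtration would remove it too, and wall losses to polypropylene should be negligible at this concentration. Waiting also costs little of what is scarce, because stirring needs neither the analyst nor the instrument.

Take one filtered aliquot at four hours, releasing the analyst while the run stirs. Pass the lot if dilution-corrected copper is at or below 87.5 mg/L, allowing for your usual measurement uncertainty, and otherwise fail it. Do not issue an early pass. Later copper release is an unproven risk, but I am confident this single reading is the leanest defensible test.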